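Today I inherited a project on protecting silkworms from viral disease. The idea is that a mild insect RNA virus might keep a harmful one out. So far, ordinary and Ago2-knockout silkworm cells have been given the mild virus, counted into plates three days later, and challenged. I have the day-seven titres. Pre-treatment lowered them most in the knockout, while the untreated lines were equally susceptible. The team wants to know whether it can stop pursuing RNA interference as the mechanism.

We should keep RNA interference on the table until we know that both lines are comparably healthy on day seven. Removing Ago2 may have turned our mild virus into a damaging one. If so, the knockout could lack the protective mechanism altogether and still yield very little challenger. The day-three count would miss later injury, and equal susceptibility only describes cells that never received the mild virus.

My first job, and the one that matters most, is to repeat the schedule with the mild virus alone and with mocks. I will photograph both lines daily and run MTT at challenge and harvest. For each line, viability is 100 × infected signal / mock signal.

Next I will run the challenge in parallel at matched densities and put log10(challenge-only titre / pre-treated titre) beside each viability value, noting anything near the detection limit. I will include an unrelated challenger, since suppression of it only in ailing cultures would point to a nonspecific cause.

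I will also passage infected cultures until they look and grow normally and their titres settle. That could take 10–30 passages, and the knockout may die out. Any weakening of protection could also reflect less resident virus, so I cannot credit recovery alone.

The mechanism is better tested in the ordinary cells. If we have mild strains with and without sequence shared with the challenger, I will compare them. Extra protection from the shared sequence should disappear against an unmatched challenger, and I would look for small RNAs of about 21 nucleotides from both strands of that region.

For now, I will tell the team that damage is the leading untested explanation. If the knockout proves sicker, Ago2's role stays unresolved. If both stay well, the comparison stands. My concern comes from limited, correlational mosquito work, so our own plates must settle whether silkworm cells behave likewise.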